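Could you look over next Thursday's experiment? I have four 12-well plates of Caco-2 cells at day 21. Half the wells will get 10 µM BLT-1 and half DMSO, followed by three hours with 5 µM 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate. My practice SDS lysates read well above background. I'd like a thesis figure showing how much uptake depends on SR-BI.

Lysate fluorescence adds up probe that arrived by any route, and NBD may largely bypass SR-BI. Expect two nearly equal bars, whatever your replication, where 21-methylpyrenyl-cholesterol should show inhibition exceeding 60%.

Use Thursday to test each tracer against BLT-1 and DMSO, because this pattern may not hold in every lab. Build the thesis experiment around the responsive tracer's effect and scatter. Keep NBD as a passive reference only if carrier, ezetimibe and SR-BI knockdown tests justify it. Its entry can be reduced by heavy ezetimibe dosing in Caco-2, or by removing SR-BI from mouse macrophages.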